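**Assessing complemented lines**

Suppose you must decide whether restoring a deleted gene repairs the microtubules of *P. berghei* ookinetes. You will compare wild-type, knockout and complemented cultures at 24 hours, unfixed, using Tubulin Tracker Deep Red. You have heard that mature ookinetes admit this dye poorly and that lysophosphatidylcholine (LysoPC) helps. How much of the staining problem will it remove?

It removes only part. Some ookinetes will label, while others stay dark despite having microtubules, so successful complementation need not produce uniform staining.

1. On your first run, compare treated and untreated wild type, with 4-hour zygotes as a dye control. Outcomes differ among laboratories, and you can omit LysoPC if untreated ookinetes label.
2. Treat all three lines in parallel with 250 µg/mL LysoPC for 2 minutes, then wash. This lets dye past the membrane in some cells.
3. Incubate with tracker at 1:2000 and Cy3 anti-P25 for 45 minutes at room temperature. Select cells by P25, including round ones, so that failed development stays in the count.
4. Record each line's labeled fraction, since you cannot assume full access. When too few label, adjusting LysoPC dose or duration is worth trying while you monitor shape.
5. Compare patterns among labeled cells, because intensity also depends on dye entry.

Call the defect repaired only when the complemented pattern matches wild type and fixed-cell immunofluorescence or electron microscopy confirms both the defect and its correction.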